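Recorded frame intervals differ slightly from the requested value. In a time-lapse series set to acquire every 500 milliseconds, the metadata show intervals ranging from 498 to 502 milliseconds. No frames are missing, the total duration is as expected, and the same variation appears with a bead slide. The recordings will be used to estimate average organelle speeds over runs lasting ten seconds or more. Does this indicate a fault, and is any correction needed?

There is no fault, and no correction is needed. Variation of 2 milliseconds either way is ordinary timing jitter from the acquisition software, camera or timestamping. The correct total duration shows that it is not accumulating, and the bead slide confirms that it is simply a feature of the system.

The deviation is at most 0.4% for a single interval. Over a ten second run, the short and long intervals largely cancel, so the error will usually be a few hundredths of a percent. That is much smaller than the uncertainty in locating an organelle or deciding where its run begins and ends.

The analysis can proceed as usual:

1. Use 0.5 seconds as the frame interval, and check that this and the pixel size survived import, since TIFF exports can lose their calibration.
2. Divide the distance travelled by the elapsed time, counting intervals rather than frames. A run spanning 21 frames lasts ten seconds.
3. Report the acquisition rate as two frames per second, and keep the original files with their timestamps.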